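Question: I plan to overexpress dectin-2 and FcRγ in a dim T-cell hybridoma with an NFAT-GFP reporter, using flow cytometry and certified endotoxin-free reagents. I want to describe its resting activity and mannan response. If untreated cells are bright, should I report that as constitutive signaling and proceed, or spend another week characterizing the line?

Best answer: Most people would suspect endotoxin, but your certified reagents make that unlikely. More relevant is that your cells carry what their receptor detects, and a control with its own supply is already partly treated. Wheat unable to store surplus zinc is sterile even in unsupplemented compost, which contains enough to poison its flowers.

Your supply would be high-mannose glycans, made effective by extra FcRγ. Calling the result constitutive would overstate ligand-independent signaling.

Take the week. Self-recognition is the likely explanation in a monocytic line, though yours needs testing. Compare 48 hours in 25 mM mannose with matching galactose and normal medium, then mock-stimulate for 16 hours. Look for a mannose-specific drop that spares an unrelated stimulus. Also compare single-cell dose responses with and without extra FcRγ, since brighter cells with a lower EC50 can convey less about dose.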